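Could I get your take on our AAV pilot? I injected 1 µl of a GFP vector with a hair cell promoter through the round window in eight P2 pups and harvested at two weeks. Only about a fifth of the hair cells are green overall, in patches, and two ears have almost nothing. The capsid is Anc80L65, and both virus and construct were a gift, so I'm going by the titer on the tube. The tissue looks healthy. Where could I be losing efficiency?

My first bet is delivery. Two nearly blank ears and patchy labeling suggest leakage or a misplaced pipette, since Anc80L65 at P2 can reach nearly all inner hair cells and many outer ones. Add a little Fast Green, use a fine glass pipette, inject over several minutes and wait a minute before withdrawing. Dye should spread inside the cochlea without pooling in the middle ear. If leakage persists, try the posterior semicircular canal.

Next is dose, especially if even your best ear is poor. Retiter by qPCR or ddPCR, aiming for at least a few times 10^9 genomes per ear. Ask about freeze-thaws too, because genome counts don't measure infectivity, and use single-use aliquots in low-binding tubes.

The promoter could also be weak. Stain your existing tissue with anti-GFP and score inner and outer hair cells separately by turn. Many newly visible cells would mean you're getting in but expressing poorly. If mainly outer hair cells stay dark, ask whether it's the standard Myo7a promoter, which can miss them, especially basally, and may need replacing.

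For the next litter, compare your vector with a freshly titered Anc80L65 CMV-GFP or CAG-GFP at matched dose, in separate pups. If both are patchy, work on the injection. If only the control works, suspect the gift prep or promoter, and sequence the plasmid and check its ITRs before repackaging. If only outer hair cells remain poorly labeled with both, try AAV9-PHP.B.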